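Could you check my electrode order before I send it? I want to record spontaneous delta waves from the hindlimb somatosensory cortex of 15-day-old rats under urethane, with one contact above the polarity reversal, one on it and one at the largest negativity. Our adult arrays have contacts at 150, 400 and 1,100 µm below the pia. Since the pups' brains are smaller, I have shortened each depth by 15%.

Aim for roughly 200, 850 and 1,550 µm instead. At this age, delta waves reverse gradually at about 750–900 µm, in layers IV–V, and are most negative in layer VI. Your adult landmarks, a reversal near 400 µm and a layer V peak, depend on middle-layer synaptic currents that are still immature in pups. Layer thickness is already adult-like, so shrinking the array only increases the error. These targets are approximate, so before ordering, confirm them in several pups with a linear probe spanning the cortex and a neck reference.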